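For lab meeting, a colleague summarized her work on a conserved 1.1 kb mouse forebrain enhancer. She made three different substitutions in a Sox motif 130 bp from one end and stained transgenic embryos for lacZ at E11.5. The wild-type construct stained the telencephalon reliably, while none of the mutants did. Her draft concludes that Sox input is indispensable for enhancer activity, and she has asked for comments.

Every mutant still contains the altered motif's surroundings, so none shows what the enhancer does without that region. Using three substitutions argues against accidentally creating a binding site. However, each could leave a defective complex that silences the rest, making a dispensable input look essential.

The motif's position makes the missing comparison easy. She should remove about 180 and 250 bp from that end and test both beside the full enhancer, reporting pattern, intensity and expressing embryos among all transgenics. Reduced staining would support activating input, although neighboring sites are lost too.

Retained staining would mean that "indispensable" has to go. She should then invert 50–80 bp around the motif, with and without a substitution, using two sets of breakpoints. If the unmutated inversion works and the mutant recovers, local disruption is favored. How often this occurs is unknown.

She should not discard Sox activation yet, particularly if nothing recovers, because truncation may also remove a repressor. Mutating neighbors alone and with the Sox substitution tests this, with elevated or restored staining suggesting repression.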